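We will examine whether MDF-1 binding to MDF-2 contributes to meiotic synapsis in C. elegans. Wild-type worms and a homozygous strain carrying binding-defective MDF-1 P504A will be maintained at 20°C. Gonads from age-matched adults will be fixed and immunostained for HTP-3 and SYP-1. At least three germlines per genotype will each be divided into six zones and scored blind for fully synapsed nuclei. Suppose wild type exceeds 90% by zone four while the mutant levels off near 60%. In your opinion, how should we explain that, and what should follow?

Let's start with the timing. Nuclei move down the gonad at roughly one row per hour, and synapsis normally finishes within hours of meiotic entry, leaving a day or more of pachytene. A modest delay, or a shift in zone boundaries, would give us a curve that catches up in zones five and six. A plateau near 60% means that many nuclei retain HTP-3 axes without SYP-1 despite having ample time.

Next we should ask whether those nuclei entered meiosis with the wrong chromosomes, since MDF-1 also serves the mitotic checkpoint. To take us from above 90% to 60%, about a third would have to be aneuploid. Over roughly ten germline divisions, that requires errors in about 4% of divisions, with the products surviving and continuing to divide. Normal error rates are far lower, and unstressed worm cells usually attach their chromosomes without needing a checkpoint delay. At the required rate we would expect uneven premeiotic nuclei, patchy germlines and a strain that is hard to maintain. Mitotic errors could contribute a little, but they are unlikely to supply most of this gap.

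We also need the substitution to be acting through binding. If it destabilised or displaced MDF-1, we would be seeing a broader loss of function. That would affect our mechanistic wording, though the synapsis defect would stand.

So our best reading is that P504A causes a real failure to complete synapsis, supporting a role for MDF-1 binding to MDF-2. We should next confirm that mutant MDF-1 reaches the nuclear envelope at normal levels while MDF-2 recruitment is lost, and test whether locked-open MDF-2 gives the same defect. HIM-8 staining and 5S rDNA FISH would separate failed pairing from failed synaptonemal complex assembly, with premeiotic FISH counts also checking copy number. Counting diakinesis bodies, normally six, would show whether crossovers suffer.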